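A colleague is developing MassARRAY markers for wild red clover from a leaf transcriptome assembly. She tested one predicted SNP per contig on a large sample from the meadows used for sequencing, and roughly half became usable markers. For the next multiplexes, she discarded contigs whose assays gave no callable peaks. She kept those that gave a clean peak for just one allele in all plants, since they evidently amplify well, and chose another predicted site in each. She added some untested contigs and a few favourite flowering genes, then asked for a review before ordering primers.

The two retry groups should swap places. Clean peaks show that the chemistry worked, but finding only one allele undermines the reads that predicted two. Sequencing errors or a rare haplotype in those reads may explain the contig's other candidates as well. Missing peaks more probably reflect an intron or a primer mismatch at one spot, which a new design can escape. Detecting alleles by mass does not alter this, because the doubtful predictions were made before any assay was run.

I recommend rebuilding the order in these steps.

1. Label each tested contig as failed, monomorphic, polymorphic or probably paralogous. Use observed heterozygosity above about 0.9 to flag the last group, and set it aside.

2. Restore the failed contigs and give them the same priority as untested ones. Place both PCR primers and the extension primer away from the old binding sites.

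3. Admit monomorphic contigs only when those supplies run out, even if they fit a multiplex beautifully. For indispensable genes, allow about three assays per marker, against two elsewhere.

4. Favour sites whose minor allele appears in more than two reads, preferably from separate plants. This is a reasonable but unproven filter, and it enriches for common alleles.

5. Apply the same requirements to the flowering genes. Biological interest does not make a predicted SNP real.

6. Forecast yield as the proportion of assays that work times the proportion of those that are polymorphic. Untested and failed contigs should roughly match her first round, while monomorphic contigs should reach about two-thirds of that.

These expectations rest on little evidence, and the mechanism is inferred. Failures could recur more often if her plants have very dense variation or these genes have short exons. She should pilot the groups she uses, calculate both proportions for each with binomial confidence intervals, and revise the priorities accordingly.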